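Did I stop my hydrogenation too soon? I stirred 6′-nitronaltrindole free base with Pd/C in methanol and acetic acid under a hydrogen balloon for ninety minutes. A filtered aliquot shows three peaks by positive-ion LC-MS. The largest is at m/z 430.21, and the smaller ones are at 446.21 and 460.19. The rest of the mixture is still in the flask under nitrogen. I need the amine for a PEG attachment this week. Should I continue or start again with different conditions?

Put it back under hydrogen and let it finish. Your 430.21 is the amine, 460.19 is starting material, and 446.21 fits the hydroxylamine intermediate, 16 Da above the product. Together they describe an ordinary incomplete reduction.

There would be a reason to change conditions if you had dissolved the compound with HCl. A phenolic morphinan can pick up chlorine during Pd/C hydrogenation in that medium, which for your amine would give 464.17 and 466.17 in roughly a 3:1 ratio. A hydrochloride salt would also bring in chloride. You used the free base with methanol and acetic acid, so there is no chlorine source and that concern does not apply.

Purge the flask, fit a fresh balloon, stir vigorously and sample about hourly. If conversion stalls, return to nitrogen before adding fresh wet catalyst. Stop when both smaller peaks have disappeared, watching for a separate peak at 432.23 that would suggest over-reduction. Then filter through Celite, keeping the cake wet, and remove the acetic acid before your PEG coupling.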